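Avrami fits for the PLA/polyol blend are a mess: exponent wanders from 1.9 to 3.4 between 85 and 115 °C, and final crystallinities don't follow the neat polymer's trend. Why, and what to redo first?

My best bet is that you're missing the start of crystallisation. Polyols that plasticise PLA speed it up, so it can begin during cooling or instrument settling, distorting both the exponent and the final enthalpy.

Redo your fastest isotherm first. Melt about 5 mg of dried blend for three minutes at 190 to 200 °C, cool as fast as the instrument can control, hold until flat, then reheat directly. Also run the same quench with no hold and reheat immediately. Net melting enthalpy in that control reveals crystallisation during the approach.

The causes, likeliest first, are these:

- If the onset merges with the settling transient, subtract a blank or move to warmer, slower isotherms.
- If the exponent shifts with the fit window, time zero or secondary crystallisation is responsible. Subtract the induction time and fit about 3 to 20% conversion.
- If only the crystallinities are off, normalise to PLA mass and check that the holds finished. Plasticiser can also genuinely shift the trend to lower temperatures.
- If clean repeats still vary with temperature, the change may be real. Neat PLA shifts from α′ to α crystals around 100 to 120 °C, and polyol can phase separate. XRD and hot-stage microscopy distinguish these. Polyethylene glycol can bring α formation below 100 °C, and your polyol might too. Since α releases more heat per gram, choose the reference enthalpy from XRD taken before reheating, which can itself add α′.

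Use a fresh specimen each time, since hydroxyl groups can cleave PLA in the melt. If the fits remain unstable, report half-times instead.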